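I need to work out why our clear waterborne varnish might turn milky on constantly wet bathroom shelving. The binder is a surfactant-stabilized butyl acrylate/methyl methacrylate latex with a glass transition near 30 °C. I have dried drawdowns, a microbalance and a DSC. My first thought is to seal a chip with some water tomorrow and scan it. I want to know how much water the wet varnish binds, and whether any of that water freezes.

Tomorrow's scan would describe a varnish that has barely met water, while mine stays wet in service. Films of this kind absorb over days. Freshly wetted, they give no freezing bound water peak even at −60 °C, and their total bound water, though substantial, is roughly 15–50% below the week-soaked value. Cycling the temperature a few times won't make up for that. I could end up dismissing freezing bound water purely because of my preparation.

So the week in water comes first. I'll cut pieces, weigh them dry and immerse them in excess water, along with companions to weigh daily. After seven days I'll blot each test piece, weigh it and seal it in its pan. Loading mass minus dry mass gives total water.

I'll scan between −60 and 60 °C at 5 °C/min and read the cooling trace. Free water freezes near −20 °C and freezing bound water near −45 °C, so turning back at −30 °C would waste the soak. I'll convert the free-water peak area to a mass using water's heat of freezing, then subtract that from total water to get total bound water.

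Is this sure to work? For revealing the cold peak in this type of binder, yes, I can rely on a week. I can't count on the film being at equilibrium by then. Uptake can flatten in about four days, yet a film with a polyethylene glycol comonomer can still be gaining at around ten. The companion weights will tell me which situation I'm in, and if they are still climbing I won't call the number an equilibrium value.

The pieces go into water today, and the whitening report will give their bound water with “seven days' immersion” written beside it.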